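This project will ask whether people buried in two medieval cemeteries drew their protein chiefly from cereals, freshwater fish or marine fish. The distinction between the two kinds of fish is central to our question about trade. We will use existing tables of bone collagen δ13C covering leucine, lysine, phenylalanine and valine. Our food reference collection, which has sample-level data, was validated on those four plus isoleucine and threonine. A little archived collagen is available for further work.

**Rationale.** The reference collection's validation does not establish its performance on four amino acids. Losing even one can make two sources overlap, while losing a different one can leave them distinct. A classifier assigns labels in either case. Restricting the data to shared columns and citing the original accuracy could therefore give unsupported evidence of a trade in sea fish.

**Preparation.** We will make two copies of the raw reference data, one with six amino acids and one with the four in the collagen tables. Within each copy, we will subtract from every value the mean of that sample across that copy's panel. Values centred over six will not be carried into the four-amino-acid analysis.

**Model comparison.** We will fit linear discriminant analysis to each copy, omitting one redundant column after centring, and obtain leave-one-out predictions for every reference sample.

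**Primary check.** For each panel, we will report the proportion of freshwater fish assigned to marine fish and the proportion of marine fish assigned to freshwater fish. These two errors will govern the decision, because correct classification of cereals could conceal them in an overall score. Pairs involving cereals will also be tabulated. We will fix the largest acceptable error before classifying any burial.

**If the required pairs remain distinct.** We will centre each person's values over the same four amino acids, apply the reduced model, and report its own cross-validated errors.

**If a required pair overlaps.** We will request measurement of the full panel in the archived collagen and centre both people and foods over all six. Should the material prove insufficient, we will compare the cemeteries on centred leucine, lysine, phenylalanine and valine, one at a time. Any differences will be described without attributing them to a food.

Burials will be assigned to freshwater or marine fish only with a panel that passes the primary check.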